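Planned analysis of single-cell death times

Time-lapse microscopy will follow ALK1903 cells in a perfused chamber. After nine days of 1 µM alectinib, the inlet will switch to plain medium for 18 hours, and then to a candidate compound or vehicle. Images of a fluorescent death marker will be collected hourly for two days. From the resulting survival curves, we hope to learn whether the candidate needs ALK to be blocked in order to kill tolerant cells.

The 18-hour arm cannot settle this question. ALK phosphorylation in these persisters is still low after a day without alectinib and is back by about two weeks, so switching the inlet does not mark the start of ALK activity. Deaths in this arm will be reported as occurring in inhibitor-free medium, together with the measured ALK status.

Matched vehicle chambers will be lysed at compound addition and at the final frame. Their ratio of phospho-ALK to total ALK will be compared on one blot with those of untreated parental cells and continuously treated persisters. A live ERK reporter will not replace this measurement, since ERK stays active in these cells while ALK is off.

As a first attempt at testing dependence, we will sample further chambers on washout days 0, 1, 3, 7 and 15. At the earliest recovery, we will image the candidate with and without alectinib and retest alectinib tolerance. If tolerance remains, killing by the candidate alone will count as persister killing without concurrent ALK inhibition. If it has gone, we will report the curves as describing cells that have left the persister state.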